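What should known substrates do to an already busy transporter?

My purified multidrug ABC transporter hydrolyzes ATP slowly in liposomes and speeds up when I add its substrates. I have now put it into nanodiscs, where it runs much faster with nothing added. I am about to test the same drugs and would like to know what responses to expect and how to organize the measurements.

Most people would first predict weaker stimulation, or none, reasoning that the enzyme is near its top speed. That overlooks two possibilities: it may still accelerate, and a perfectly good substrate may slow it down.

Write v = v_empty + f × (v_loaded − v_empty), where f is the fraction cycling with drug bound. The bracket sets the direction. If reconstitution lifts the empty rate above the loaded rate, yesterday's stimulator now lowers activity. ABCG2 behaves this way with topotecan, while the smaller estrone-3-sulfate keeps stimulating in discs. Slower closure around the larger drug is the likely explanation.

Predict each response only from that drug in that membrane system. Without such data, measure no drug, test drug, a known stimulator and a known inhibitor on one preparation. Start at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate, then titrate. Compare absolute rates with liposomes, and assay transport before reclassifying anything.

How widely the reversal applies is unknown, so verify any decrease in a second reconstitution.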